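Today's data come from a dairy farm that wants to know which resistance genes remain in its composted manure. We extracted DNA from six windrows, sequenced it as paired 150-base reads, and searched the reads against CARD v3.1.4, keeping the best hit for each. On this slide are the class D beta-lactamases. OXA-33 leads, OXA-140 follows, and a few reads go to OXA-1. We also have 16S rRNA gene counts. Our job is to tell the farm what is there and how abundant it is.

Before you count these rows as three genes, look at the sequences behind the names. In this release, OXA-33 is 768 bp long and OXA-140 is 705 bp long, and each is identical over its length to the 831 bp OXA-4. Reads from that one gene can therefore land under several names. Calling everything OXA-1 because it is the familiar family member would also be a mistake, since these entries point to OXA-4.

The first step matters most. Align your top-hit references against their entire family, checking length as well as identity. Merge any entry wholly contained in a longer allele with that allele. It becomes your candidate even if it is missing from the slide. If several alleles contain the entry, keep them all.

Second, repeat the search with tied best hits retained, and calculate the fraction of reads that tie. A perfect match identifies an allele only if it covers a distinguishing position.

Third, assemble each windrow, predict genes, and compare them with full-length references. Read the runner-up hits and reference coverage, because a partial entry can score 100% too. Name the allele only when the complete gene distinguishes it.

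Fourth, map the reads back as nucleotides. You want even coverage and agreement at the distinguishing positions, as an assembly can conceal a minority allele.

Fifth, count each read once against the complete gene. Copies per 16S rRNA gene equal (gene reads / gene length) / (16S reads / 16S length).

Sixth, compare the gene's length-normalized coverage with its contig's. Similar values support that context, a deeper contig suggests some copies lack the gene, and a deeper gene suggests additional contexts. Treat flanking genes only as clues to the host.

Finally, report the family, supported allele and merged labels. Until assembly is done, tell the farm it has an OXA-1 family gene, most likely OXA-4, detected through OXA-33 and OXA-140.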